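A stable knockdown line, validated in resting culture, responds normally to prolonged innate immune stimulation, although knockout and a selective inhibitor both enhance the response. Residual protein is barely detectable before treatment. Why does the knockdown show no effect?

Most likely, the target returns during stimulation, so resting validation can mislead. Many innate immune regulators are interferon or NF-κB inducible, but a silenced transcript may rebound even when its level in control cells stays flat. How often this happens, and why, is unclear. Blot mock-treated and stimulated cells of both lines at 0, 4, 8 and 24 hours and at your endpoint, with matching qPCR, and calculate knockdown against the equally treated control.

- If protein returns, the null result is inconclusive. Use promoter-targeted CRISPRi or read out before the rebound. Adding siRNA against another site may fail if RNA interference itself is impaired.
- If it stays low, the remainder may suffice, especially for an enzyme. Enhancement by the inhibitor in the knockdown line would support this.
- If the inhibitor enhances only the control line, suspect adaptation to chronic depletion and switch to acute or inducible knockdown.

Include a submaximal stimulus dose, since saturation can hide a partial effect. If depletion remains inadequate, rely on the knockout and inhibitor, ideally with a rescue.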